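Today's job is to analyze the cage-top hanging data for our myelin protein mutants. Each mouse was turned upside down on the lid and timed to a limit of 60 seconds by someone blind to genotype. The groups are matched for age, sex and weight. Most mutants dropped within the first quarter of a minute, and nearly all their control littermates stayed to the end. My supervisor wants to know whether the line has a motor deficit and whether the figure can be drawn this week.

Before plotting anything, I should ask whether these times could mislead me. The lid causes trouble when impaired mice last as long as healthy ones, which they can do by keeping still and anchoring themselves with their hind paws and tails. Equal times would then leave even a large weakness possible, and I would need to score their holds and move them to a thin rod.

These mutants fall early, though. Whatever holds the lid offers, they aren't enough to conceal the impairment. The test has answered the question, and I have no reason to build a harder one.

I'll go ahead with the latencies. I'll plot every mouse and mark the 60-second limit. Since animals still hanging at that point have no observed fall time, I'll treat them as censored and compare genotypes with a log-rank test. I'll also give the proportion of each group that finished the minute. I'll describe the deficit as impaired hanging performance, because staying on takes coordination as well as muscle force. The figure can be ready this week.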